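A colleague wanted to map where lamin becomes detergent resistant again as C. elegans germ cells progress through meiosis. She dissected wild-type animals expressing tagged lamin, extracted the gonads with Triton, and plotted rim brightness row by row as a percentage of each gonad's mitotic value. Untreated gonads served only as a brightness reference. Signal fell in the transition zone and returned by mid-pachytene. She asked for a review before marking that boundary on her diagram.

Mark the boundary from the extraction profile as planned. Rim-to-interior ratios from unextracted gonads become necessary when normal extraction is used to clear a mutant or treatment, because partial phosphorylation may permit lamin removal without normal redistribution. These animals are wild type, and detergent resistance is itself the property being mapped, so there is no partial defect to overlook. Using the untreated gonads simply as a reference is appropriate. She should locate the recovery in each gonad, show the spread between gonads, and label it as the return of detergent resistance.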